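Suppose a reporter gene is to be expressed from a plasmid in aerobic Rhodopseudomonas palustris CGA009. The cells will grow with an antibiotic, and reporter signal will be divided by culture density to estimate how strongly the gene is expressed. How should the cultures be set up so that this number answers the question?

Most people would choose kanamycin and trust any culture that grows. But signal per cell is roughly plasmid copies times output per copy, and growth measures neither. Kanamycin matches gentamicin for pBBR1-mRFP, yet leaves under one copy per chromosome with lacZ as cargo or RSF1010 as origin. Gentamicin restores several or more. Thus another plasmid's success cannot supply the copy term, and neither can rapid arrest of wild type. Default to a gentamicin marker at 300 µg/mL, and accept other constructs when independent clones show consistent signal and several marker copies per chromosomal dxs by qPCR.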